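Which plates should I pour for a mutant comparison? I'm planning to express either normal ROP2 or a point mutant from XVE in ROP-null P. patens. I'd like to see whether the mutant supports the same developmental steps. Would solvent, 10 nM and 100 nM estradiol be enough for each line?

Those plates could miss both ends. ROP2 rescue can run through its stages below 1 nM, with one doubling changing the outcome, while some lines require 1 µM for full expression. Give each line 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM. Judge the low thresholds under the microscope, as those steps probably shift transcripts too little for RT-qPCR. Measure RNA at the upper two doses before calling the mutant inactive. Then try filling gaps around low transitions, and add plates between 1 nM and 1 µM for any line gaining expression or rescue at the top.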